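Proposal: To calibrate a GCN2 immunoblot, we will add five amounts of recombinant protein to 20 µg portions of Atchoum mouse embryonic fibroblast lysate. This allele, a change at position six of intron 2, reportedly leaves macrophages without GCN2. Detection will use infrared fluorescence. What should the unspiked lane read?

Review: This blank is presumed empty without having been measured. Interference with a process often leaves a remainder, which matters most when signals are small. Software told to remove all variation from a speaker's vowels can still pass on much of it, probably through imperfect tracking and filtering.

Your equivalent of that setting is a damaged splice site, which probably still permits some usable RNA. Endogenous protein would raise every standard, making your unknowns read low.

Expect a band. Whatever holds for macrophages, Atchoum fibroblasts contain GCN2, irradiated or not. Run unspiked wild-type, Atchoum and validated exon 12 deletion lysates together, and probe for total GCN2. Confirm that the band disappears in the deletion, then prepare all five standards and the blank in that lysate.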